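Can an experiment alter its own measuring stick? Researchers test whether a protein needs the cofactors CBP and p300 to bind chromosomes by destroying them. But this can also increase production of the protein from its introduced gene, possibly concealing weaker binding. Any signal that cells help to make is open to such distortion.

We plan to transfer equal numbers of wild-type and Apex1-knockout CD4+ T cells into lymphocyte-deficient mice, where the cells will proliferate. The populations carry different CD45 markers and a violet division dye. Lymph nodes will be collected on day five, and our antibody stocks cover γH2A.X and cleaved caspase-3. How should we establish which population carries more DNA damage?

The convenient choice, γH2A.X, is also made by the cells under test. Apex1 deletion corresponds to cofactor destruction, and signalling at breaks and replication forks corresponds to protein production. Here, however, the signal can fall. Apex1 cuts the backbone at abasic sites, so its absence probably removes a trigger for staining, while poor division and cell death may remove others. The knockout could be mistaken for the healthier population.

The chromosome experiment is repaired by adjusting an inducer until protein levels match. There is no equivalent adjustment here, so a second assay is needed.

Healthy proliferating T cells are strongly γH2A.X-positive, and knockouts can be dimmer despite more lesions and apoptosis. Predict a knockout-to-wild-type intensity ratio below one, but check it in each host, since findings differ between laboratories. Interpret that ratio as replication and repair signalling. To measure damage, sort by genotype and division number, assay abasic sites with an aldehyde-reactive probe, and stain a separate portion for cleaved caspase-3.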